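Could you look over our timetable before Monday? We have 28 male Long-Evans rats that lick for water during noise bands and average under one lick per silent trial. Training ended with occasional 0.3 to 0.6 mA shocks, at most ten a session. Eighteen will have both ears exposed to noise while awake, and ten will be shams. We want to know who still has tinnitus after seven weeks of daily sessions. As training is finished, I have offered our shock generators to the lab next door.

Hold on to those generators, because you need them for all seven weeks. Without shock, expect your shams to pass one lick per silent trial too, possibly at the first test, which would make that cutoff meaningless.

Save each rat's present current, shock probability and session cap, and run all 28 on those settings after exposure. Do not turn up the current when an animal starts licking more. Mild, occasional punishment holds controls steady while still allowing tinnitus-like licking. Plot the ten shams weekly to confirm this in your own chambers.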